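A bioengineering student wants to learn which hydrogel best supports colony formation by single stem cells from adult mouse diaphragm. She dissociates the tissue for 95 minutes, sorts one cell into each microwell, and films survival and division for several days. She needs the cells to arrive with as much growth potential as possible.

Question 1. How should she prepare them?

She should inhibit p38 and JNK from dissection through sorting with 10 µM SB202190 and 2.5 µM SP600125, diluted tenfold for harvest and washes. Digestion should total about 40 minutes, with released cells moved to ice at the midpoint.

Question 2. Why not simply treat the microwells?

Digestion has already triggered both kinases by then, promoting death and premature activation before any cell touches a gel.

Question 3. How can she confirm the benefit in diaphragm?

She should run a DMSO-only isolation alongside, expecting treatment to lower phospho-HSP27 and phospho-c-JUN and increase division by 48 hours.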